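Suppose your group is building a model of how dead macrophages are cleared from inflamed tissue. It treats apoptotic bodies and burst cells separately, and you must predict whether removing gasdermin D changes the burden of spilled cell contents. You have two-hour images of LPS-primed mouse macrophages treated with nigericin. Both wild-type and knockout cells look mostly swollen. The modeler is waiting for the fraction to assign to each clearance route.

Hold those fractions back, because the prediction will inherit any mistake in them. Nigericin can give knockout cells a necrotic appearance while apoptotic caspases are working inside. We suspect osmotic stress from the ionophore. Your model could then predict that deleting gasdermin D changes nothing, simply because of your reagent.

Repeat the imaging with 5 mM ATP, which lets these cells shrink and fragment. Load a caspase-3/7 substrate and propidium iodide two hours ahead, take a baseline, and collect frames every few minutes. Include ATP with NLRP3 blocked, and ignore brief blebbing.

Why not just count glowing cells? Because pyroptosis turns that substrate on as well. Take each cell's dye entry time minus its substrate onset time, and let wild-type values define simultaneous. Fragmentation with a clearly longer delay is apoptosis. Swelling with simultaneous signals is primary lysis.

Give the modeler both fractions, the ambiguous remainder, and secondary lysis times from longer movies. Laboratories disagree about this trigger effect, so verify it side by side before anyone extrapolates to tissue.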